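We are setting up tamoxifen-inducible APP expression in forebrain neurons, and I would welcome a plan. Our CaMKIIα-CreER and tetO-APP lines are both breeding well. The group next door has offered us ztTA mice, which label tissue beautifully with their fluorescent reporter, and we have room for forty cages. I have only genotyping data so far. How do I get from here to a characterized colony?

Import ROSA-LNL-tTA as your converter, and leave most of those cages empty until you have a blot. Your neighbors' fluorescence shows that their combination works, but yours could still fail outright. Paired with neuronal CreER and tetO-APP, ztTA can produce no detectable cortical transgene, CAG promoter notwithstanding. ROSA-LNL-tTA should roughly double or triple total APP. This advice rests on one laboratory's experience and the cause is unknown, so test the free mice alongside if you like, assuming they add no APP until you see it.

First, produce about eight heterozygous triples, half for tamoxifen and half to remain untreated. Keep about four each of nontransgenic, tetO-APP-only and converter-plus-tetO-APP animals too.

Second, dose at around eight weeks and collect cortex and hippocampus two weeks afterward. The expected level assumes 180 mg/kg intraperitoneally for five days running. Check tolerability with your veterinarian first, as you could lose around one in ten young animals and about half at a year old.

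Third, ask whether there is any transgene at all. Use the human-specific antibody 6E10, and borrow a positive lysate so that an empty lane is interpretable.

Fourth, quantify with Y188, using standards from 0.5 to 4 times endogenous. Normalize APP to GAPDH and divide by the nontransgenic average. A value near 1 means no measurable increase.

Fifth, look for leak in the untreated triples themselves, because a Cre reporter can give a misleading answer.

Sixth, if induced mice are blank, use PCR to check excision and RT-qPCR to check tTA, or move to another converter.

Fill the cages only when the measured level fits your question. Doubled or tripled APP may be enough for seeding or circuit experiments. If you want plaques inside a year, you will usually need five to ten times endogenous, depending on your mutations, and should reconsider the model now.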